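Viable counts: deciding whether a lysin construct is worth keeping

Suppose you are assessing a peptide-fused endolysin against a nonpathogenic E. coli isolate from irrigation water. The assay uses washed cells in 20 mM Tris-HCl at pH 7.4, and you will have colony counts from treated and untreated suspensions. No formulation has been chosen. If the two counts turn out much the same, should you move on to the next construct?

Possible problem: The assay conditions may be concealing activity. The fusion ENDO-1252/KL9P fails to kill one *Salmonella* Enteritidis strain in this buffer, but works when HEPES replaces Tris or the pH rises to 8.0. The effect is established only for that pairing, so treat it as something to rule out with your isolate.

What to do: Prepare four suspensions at roughly a million CFU/mL, using 20 mM Tris-HCl and 20 mM HEPES at both pH 7.4 and pH 8.0. This matters most, since simply waiting longer in the original buffer may reveal nothing. Dose each with 20 µM enzyme, carrying over little salt. Pair each with a control given the same volume of enzyme-free storage buffer. Hold at 37°C and plate at 0, 3, 6 and 12 hours.

Reading the plates: Subtract the treated log10 count from the matching control's log10 count. Ignore conditions in which the control also dies.

Resolution: If killing appears anywhere and repeats in independent cultures, retain the construct for formulation tests. If every condition stays negative, record what you tried and move on.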